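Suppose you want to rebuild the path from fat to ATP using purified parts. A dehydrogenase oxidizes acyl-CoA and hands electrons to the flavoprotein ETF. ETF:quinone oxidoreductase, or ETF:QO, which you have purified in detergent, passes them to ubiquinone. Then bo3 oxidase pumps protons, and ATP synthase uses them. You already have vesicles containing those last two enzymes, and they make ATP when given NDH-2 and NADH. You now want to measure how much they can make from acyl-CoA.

The decision that matters most is when ETF:QO goes in. It binds membranes spontaneously, so you will be tempted to pipette it onto the vesicles you have. Electrons will flow, but you may get no ATP. At roughly half a micromolar and above, it can even depress synthesis from NADH. Yet NDH-2, in the same detergent, works at one micromolar. Never let one protein vouch for another.

We suspect proton leak, although we cannot say whether the detergent or the protein is responsible. Nor is that concentration well established across preparations. Titrate your own enzyme into the NADH reaction and see.

The remedy is to include ETF:QO while detergent is still present. Take 100 nm liposomes made from DOPC, DOPG, DOPE and cardiolipin, 60:20:10:10 by weight, with 15 nmol ubiquinone-10 per milligram. Your buffer is 10 mM HEPES, pH 7.8, with 50 mM KCl. Give 400 µL, at 10 mg/mL, ten minutes on ice in 0.5% sodium cholate. In go about 200 µg of synthase, next 35 µg of oxidase, and last 120 µg of ETF:QO. Top up to 500 µL and wait fifteen minutes at 4 °C. Only now do you remove cholate, on a cold desalting column. Collect the vesicles at 100,000 × g for an hour and resuspend them in 200 µL.

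For the assay, warm 3 mg/mL lipid to 32 °C with 2 mM ADP, 10 mM phosphate and 12.5 mM magnesium chloride. Supply about 4 µM each of ETF and a reasonably fast dehydrogenase, then 5 mM acyl-CoA, generating it enzymatically if it is labile. Yields are around one percent of theoretical, so low substrate concentrations can leave you at background.

Finally, ask three questions. Is NADH-driven ATP preserved relative to vesicles without ETF:QO? Does acyl-CoA cause oxygen consumption? And how much ATP vanishes with gramicidin? That portion is what you report.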